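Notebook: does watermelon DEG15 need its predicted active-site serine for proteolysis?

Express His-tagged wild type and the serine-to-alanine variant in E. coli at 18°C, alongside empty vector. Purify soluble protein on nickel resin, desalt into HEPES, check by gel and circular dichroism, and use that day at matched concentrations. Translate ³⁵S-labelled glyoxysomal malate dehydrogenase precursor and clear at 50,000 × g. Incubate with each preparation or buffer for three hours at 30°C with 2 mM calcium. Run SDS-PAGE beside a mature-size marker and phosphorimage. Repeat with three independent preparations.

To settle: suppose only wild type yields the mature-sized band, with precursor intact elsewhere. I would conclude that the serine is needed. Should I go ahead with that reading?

My first question is whether something other than DEG15 could make that band. Bacterial proteases can follow a tagged protein through nickel resin, and translation extracts can contain processing activity of their own. However, a bacterial contaminant should also appear in the empty-vector or variant preparation, while extract activity or an internal translation start would show in the buffer lane. A mature-sized product confined to wild type across three preparations is hard to explain in those ways.

Next I wonder whether the variant could be inactive simply because it is misfolded. Serine to alanine removes a single hydroxyl group, and the comparison uses fresh, soluble protein at matched concentrations, checked by gel and circular dichroism. Similar spectra cannot exclude a small local distortion, but that possibility bears on why the serine is needed. The proposed claim is only that it is needed.

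DEG15's processing activity is associated with a calcium-favoured dimer, so the conditions could matter. Here both proteins receive 2 mM calcium, HEPES will not precipitate it, and desalting removes most of the imidazole. Cleavage by wild type would itself show that the conditions work and that the precursor is accessible. I also doubt that the variant could be making a product that then disappears, because its precursor remains intact.

Finally, a single three-hour endpoint cannot give relative rates or exclude a trace of residual activity. For this yes-or-no question, though, a long incubation with a sensitive radioactive readout gives a weak enzyme a fair chance to reveal itself. Gel mobility will not identify the exact bond cut, but the conclusion does not depend on that.

I would go ahead as planned. Given that pattern, I would be confident that the serine is needed for detectable processing of this precursor under these conditions, and I consider the risk of a misleading result low.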